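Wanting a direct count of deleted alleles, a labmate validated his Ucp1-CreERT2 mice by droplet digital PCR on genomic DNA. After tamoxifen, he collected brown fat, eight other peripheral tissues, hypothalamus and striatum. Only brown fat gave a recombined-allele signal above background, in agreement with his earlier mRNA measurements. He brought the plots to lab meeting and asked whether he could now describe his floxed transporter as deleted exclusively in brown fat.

The droplets support a claim about eleven tissues. However sensitive the instrument, it cannot detect DNA that never entered the tube. He did not collect choroid plexus, where Ucp1-CreERT2 can recombine in a small fraction of cells even though hypothalamus, striatum and peripheral organs appear untouched. Doubling his list by intuition could easily leave it out again.

The most useful change is to locate recombination visually and then aim the assay. He should begin by mating the same inducible line with Rosa26-tdTomato mice. The offspring need the age, tamoxifen regimen and room temperature of his experiment. Animals lacking Cre will reveal background fluorescence, and untreated carriers will reveal recombination without induction.

Next he should scan as many organs as possible with a fluorescence stereomicroscope and follow with sections to establish which cells glow. Brain sections should pass through the ventricles and preserve the choroid plexus.

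Now his digital PCR becomes valuable. Each fluorescent site should be dissected on its own from the transporter mice and assayed for the deleted allele, because an easily recombined reporter can overstate deletion at another locus. If his work involves cold exposure, he should also measure the transcript in white fat afterward. Newly browned cells will delete only if tamoxifen is still present when they make Cre.

Finally, he should ask whether the transporter works at any added site in a way that could produce his phenotype. If so, an independent driver or local deletion is needed. If the choroid plexus does not express it, there is little concern. Evidence for labeling there is slight and descriptive, with no demonstrated target loss or functional effect, and the line remains highly selective.

Meanwhile, he should replace "exclusively" with his tissue list and add: "Sparse reporter recombination has been described in choroid plexus with this driver. We did not sample that structure."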